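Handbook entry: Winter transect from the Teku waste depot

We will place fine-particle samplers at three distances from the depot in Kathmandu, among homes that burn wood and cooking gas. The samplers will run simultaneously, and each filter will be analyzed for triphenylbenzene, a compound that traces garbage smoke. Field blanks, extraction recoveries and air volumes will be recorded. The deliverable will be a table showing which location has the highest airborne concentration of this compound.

1. Confirm the deliverable. When several markers are fitted to source profiles for Kathmandu Valley winter air, omitting gas raises estimated garbage carbon by roughly half. This table compares one measured compound and fits no sources, so it needs no gas profile.

2. Subtract the blank from each triphenylbenzene mass and correct for recovery, to account for contamination and extraction losses.

3. Divide by sampled air volume, so that different flows do not distort the comparison.

4. Compare matching sampling periods, because weather changes concentrations, and report the ranking with its measurement uncertainty.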